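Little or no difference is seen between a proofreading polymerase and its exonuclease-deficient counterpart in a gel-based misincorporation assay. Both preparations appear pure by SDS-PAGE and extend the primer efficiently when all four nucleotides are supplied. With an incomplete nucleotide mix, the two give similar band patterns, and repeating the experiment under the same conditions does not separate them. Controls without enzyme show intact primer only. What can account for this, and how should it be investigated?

The likeliest explanation is that the reaction conditions mask proofreading. With excess enzyme, high dNTP concentrations and long incubations, even a proofreading polymerase gets repeated chances to misincorporate and extend, so both enzymes reach the same endpoint. Run a time course from about 15 seconds to 10 minutes at 1, 10, 100 and 200 µM dNTPs, with DNA in large excess and the enzymes matched by polymerase activity.

If that does not separate them, consider these causes:

- The mix may contain the omitted nucleotide. Traces allow correct incorporation, which neither enzyme edits, and dUTP from deaminated dCTP can substitute for dTTP. Use fresh, high-purity individual dNTPs and fresh buffer.
- The wild type may lack exonuclease activity. SDS-PAGE cannot reveal a swapped tube, a point mutation or an inactive domain. Sequence the constructs and try an independent preparation.
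- The substrate may hinder editing. Phosphorothioate linkages near the primer's 3′ end resist excision, while repetitive templates allow slippage past the stop. Use an unmodified 3′ end and a nonrepetitive sequence.
- The template base may hide the difference. With dGTP omitted, wild-type human Pol ε can read through C about as readily as its exonuclease-deficient form, mainly by inserting A. This may not hold in every lab or for other polymerases, so check by comparing stops at a single template A, G or T.
- The assay may be too gentle. If both enzymes stop cleanly, there are too few errors to compare, so increase the time and the concentration of an incorrect nucleotide.

The quickest way to narrow this down is a direct exonuclease test. Incubate each enzyme with a 5′-labelled primer annealed to give a terminal mismatch, with magnesium but no dNTPs, and sample over 10 minutes. Include a commercial proofreading polymerase as a positive control. If the wild type shortens the primer and the mutant does not, concentrate on the conditions, nucleotides and template base. If only the commercial enzyme does, suspect the wild-type preparation or its buffer, and if none does, suspect the substrate. Degradation by both preparations suggests a contaminating nuclease or a mix-up.

If the omission assay remains ambiguous, compare extension of a preformed mismatch, or measure error rates with a lacZ gap-filling or sequencing assay.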